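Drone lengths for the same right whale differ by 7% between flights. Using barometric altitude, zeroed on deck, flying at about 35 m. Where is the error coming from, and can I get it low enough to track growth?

Altitude is your likeliest problem. Length error scales directly with height error, so 7% is only about 2.5 m at your altitude. With a laser altimeter and strict frame selection, about 1 to 3% is realistic.

I'd work through these in order:

1. Barometric readings drift with temperature, wind and weather. Fit a laser altimeter, such as a LightWare SF11/C, synchronize it with the camera, and correct for tilt. Meanwhile, let the drone reach outdoor temperature, zero before every flight, and record the reading on landing.

2. Zeroing on deck leaves out the camera's launch height above the water, so add it. Omitting 1.5 m makes lengths about 4% short, though it only explains differences between flights if launch height changed.

3. An arched or submerged whale measures short. Use frames with the body straight and flat at the surface, with the rostrum tip and fluke notch visible. Measure three to five, ideally from separate surfacings.

4. Camera geometry can change the scale. Point straight down, center the whale, correct lens distortion, and keep one recording mode, since video may crop the sensor.

To separate these, photograph a floating object of known length, ideally 3 m or longer, at the start and end of several flights. If its measured length varies as much as the whale's with the camera setup unchanged, altitude is responsible. If it holds steady, look at posture and frame choice. Without a laser, your best fallback is a measured reference near water level in the same frame as the whale.

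At 2% error, a 12 m whale is uncertain by about 24 cm. That readily resolves calf growth, and juvenile growth over a year or several, but not annual growth in adults. Average across independent flights, because frames from one flight share its altitude error. The R package Xcertainty can carry your calibration error through to the growth estimates.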